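When can one group's typical value stand in for another's? Cells export cholesterol into human serum substantially through the transporter ABCA1. Expecting the same share with mouse serum overstates it severalfold, possibly because mice have less of the particle that accepts its cargo. A transferred number assumes a likeness that may be absent.

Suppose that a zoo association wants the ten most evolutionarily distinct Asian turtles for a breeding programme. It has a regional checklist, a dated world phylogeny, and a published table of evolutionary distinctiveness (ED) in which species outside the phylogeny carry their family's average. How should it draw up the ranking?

Some entries are transferred numbers, which reflect their donors more than their recipients. Sequenced relatives correspond to human serum, and unsequenced turtles to mouse serum. The direction of error must be learned separately: family averages run roughly 40% high for randomly omitted species. They could thus push out turtles with sound tree-derived scores, although findings on imputation vary between laboratories.

The association should not treat the two kinds of score as interchangeable. It should constrain missing species to their genera or families on the fixed world phylogeny, sample complete dated trees, and take each species' median fair-proportion ED. After checking for bias by plotting old scores against new, coloured by method, it can filter to Asia and select ten.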